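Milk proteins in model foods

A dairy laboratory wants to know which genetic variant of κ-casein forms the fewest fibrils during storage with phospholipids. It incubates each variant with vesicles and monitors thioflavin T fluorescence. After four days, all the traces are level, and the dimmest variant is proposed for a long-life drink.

Level traces do not establish that aggregation has ended. On DMPS lipid vesicles, slow α-synuclein variants can stall for 200–300 h before surpassing wild-type fluorescence some fiftyfold. Whether caseins behave similarly must be checked in a long pilot. Record for at least 400 h, allow 600 h or more, and keep the reference protein's early plateau below 1% of the detector range. Follow spare samples throughout by circular dichroism and electron microscopy, since structure can shift while fluorescence holds steady. Choose only after covering the slowest variant's last transition.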